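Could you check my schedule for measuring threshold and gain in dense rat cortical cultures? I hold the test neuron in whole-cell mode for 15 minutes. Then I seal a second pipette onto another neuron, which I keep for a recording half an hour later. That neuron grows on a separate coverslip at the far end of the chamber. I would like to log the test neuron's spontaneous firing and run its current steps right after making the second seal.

Patch measurements follow a mechanical stimulus, since approaching and sealing can send a calcium wave through connected cells. Responders stay more excitable for minutes, despite bath-filled pipettes and steady input resistance. Within one network, you would therefore wait 5 to 10 minutes, ideally 10, after the newest seal, even for cell-attached logging.

Your second neuron, however, sits on a separate, distant coverslip, so the wave has no cellular path to the test neuron. That cell has also had 15 minutes to recover from its own seal. Go ahead as planned, logging spontaneous firing and then running the steps.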